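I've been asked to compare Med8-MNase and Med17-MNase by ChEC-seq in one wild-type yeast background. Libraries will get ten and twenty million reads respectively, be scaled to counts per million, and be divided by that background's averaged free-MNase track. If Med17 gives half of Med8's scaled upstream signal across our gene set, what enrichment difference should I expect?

Unequal depth is the obvious worry, but counts per million already allows for it.

Dividing by free MNase does remind me of comparisons between genotypes. There, a mutation can raise the control's own expression and cutting, making steady binding look reduced. When that happens, I'd use each library's transcription end sites as the reference and score free MNase apart.

But that artefact needs two denominators that can diverge. I have one background and one control track, so at each gene the same number sits under both fusions and cancels when I compare them. It can't manufacture a difference.

I'll divide by free MNase as planned, and expect Med17's log2 enrichment to lie one unit below Med8's.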